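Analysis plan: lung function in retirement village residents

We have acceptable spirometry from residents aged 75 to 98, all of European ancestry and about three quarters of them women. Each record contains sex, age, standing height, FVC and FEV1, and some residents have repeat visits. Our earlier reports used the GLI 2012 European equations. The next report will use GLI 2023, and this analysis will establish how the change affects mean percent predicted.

Rationale. We will not assume that scores rise. GLI 2023 assigned each ancestry group a single weight per sex, regardless of age, and Europeans still dominate its oldest weighted data. A curve fitted this way can take up the shift toward a group with larger volumes and so flatten with age. As a new fit, it can also leave the range of the group-specific predictions. Its FVC exceeds every 2012 prediction after about 78 in women of 163 cm and 91 in men of 177 cm. Our cohort's mean could therefore fall.

Step 1. We will plot both predictions against age for each sex across our height range and locate the crossovers, expecting earlier ones in taller residents. We will tabulate how many residents lie beyond them, and how far, since this chiefly determines the result.

Step 2. We will multiply each old percent predicted by the ratio of the old prediction to the new one. Paired changes will be reported overall and by sex and age band. FEV1 will be handled identically, although it should be less affected.

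Step 3. For each predicted volume P, we will compute relative annual decline as 100 × [P(age) − P(age + 1)] / P(age). The 2012 groups must agree, which checks our code. GLI 2023 declines more slowly at these ages, so a falling z score between visits will not by itself be read as disease.

Step 4. We will rerun everything with GLI 2012 Other, which requires no ancestry assignment and retains the 2012 trajectory. GLI 2023 remains primary, as respiratory societies recommend, and both will appear wherever conclusions differ.

Step 5. If reference sample counts are obtainable, we will divide each group's weight × count by the sum of those products within each age band. Shares trending with age would warn of confounding.

Limitations. The weighting explanation has not been confirmed by refitting. Both references have few very old participants, and comparing equations cannot establish which is clinically better.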